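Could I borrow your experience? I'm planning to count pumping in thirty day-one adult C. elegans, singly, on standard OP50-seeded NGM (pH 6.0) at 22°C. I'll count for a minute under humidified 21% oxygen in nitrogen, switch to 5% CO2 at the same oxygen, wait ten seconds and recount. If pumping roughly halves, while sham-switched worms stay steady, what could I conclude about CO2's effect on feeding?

The first thing I'd weigh is whether ten seconds is long enough for the gas to arrive. An adult is roughly 30 µm in radius, so CO2 should diffuse through it in seconds, even allowing for the cuticle and a thin water film. The agar takes much longer to equilibrate, but the worm is at the surface, supplied continuously from above. Chamber exchange could be slower: a 1 mL space at 100 mL/min clears in a couple of seconds, whereas 20 mL takes over half a minute. A delay would make you underestimate the effect, though, and could not create a halving.

You might also wonder whether the worms are responding to acidified agar. At 22°C, 5% CO2 gives roughly 2 mM dissolved gas, which yields under 1 mM acid near pH 6. Standard NGM contains 25 mM phosphate, buffering roughly 7 mM per pH unit there, so the surface should fall by only about 0.1 unit. That is very unlikely to halve pumping. Acidification inside the worm could contribute, but that would be part of how CO2 acts. Oxygen is held constant, and, with both streams equally humidified, your steady shams cover the disturbance of switching.

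You could therefore conclude that 5% CO2 rapidly suppresses pharyngeal pumping in day-one adults on food, by about half over the period 10 to 70 seconds after switching. That is good evidence of acute inhibition of feeding behaviour. It wouldn't establish the sensing pathway, whether the suppression persists, or that bacterial intake falls by exactly the same fraction.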